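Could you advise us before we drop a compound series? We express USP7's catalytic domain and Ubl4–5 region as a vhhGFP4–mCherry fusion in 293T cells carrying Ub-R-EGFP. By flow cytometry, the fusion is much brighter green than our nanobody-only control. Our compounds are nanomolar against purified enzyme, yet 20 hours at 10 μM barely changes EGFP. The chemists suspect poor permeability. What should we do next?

The usual approach credits everything above the nanobody-only control to catalysis, but that control underestimates the background. Tightly tethered USP7 protects this reporter almost fully even when catalytically dead, so your compounds could be working invisibly. Subtracting the true background would leave almost no window.

Loosen the tether before changing the chemistry. Introduce R35Q into vhhGFP4, at the arginine just before the conserved framework 2 tryptophan. Expect to lose about half of the active enzyme's rescue but most of the protection caused by binding.

Build both the original and mutant nanobodies with active USP7, dead USP7 and no enzyme, and compare EGFP at matched mCherry. You want a bright active fusion and a dim dead one. If the dead fusion stays bright, try E103Q instead. Do not combine the mutations, because together they abolish useful recruitment.

Next, confirm that FT671 lowers EGFP. Make stable pools, treat with your dilution series for 16–24 hours, and fit EGFP relative to untreated cells. If your compounds still fail while FT671 works, permeability is worth investigating.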